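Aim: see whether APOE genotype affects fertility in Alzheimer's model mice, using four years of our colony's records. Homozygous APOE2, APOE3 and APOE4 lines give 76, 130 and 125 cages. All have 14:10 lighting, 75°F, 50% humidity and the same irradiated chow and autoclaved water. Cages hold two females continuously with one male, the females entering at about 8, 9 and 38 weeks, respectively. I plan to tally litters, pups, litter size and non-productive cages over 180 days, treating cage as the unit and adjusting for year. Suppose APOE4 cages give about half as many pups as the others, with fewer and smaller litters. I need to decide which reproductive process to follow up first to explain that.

Suppose the follow-up pursued ovulation or implantation and found no APOE4 defect. Working backwards, the shared room conditions, cage-level analysis and year adjustment would all have missed one difference: APOE4 females entered breeding at about 38 weeks, against 8 or 9 weeks for the others.

Over 180 days, the APOE2 and APOE3 females breed from about two to eight months of age, covering their prime. The APOE4 females breed from about nine to fifteen months, when cycles become irregular, oocyte quality falls, embryo loss rises and many mice stop producing. Age would need to halve output to explain the result, and it could readily do that or more. Fewer and smaller litters are exactly the expected pattern. Adding age to the model cannot rescue the comparison if the lines' ages barely overlap, because age and genotype are then effectively the same variable.

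A peculiarity of local husbandry is a much smaller concern. The lines share ordinary conditions, so it would take a large genotype-specific response to produce a twofold gap. That bears mainly on generalising to other colonies.

No APOE4-specific reproductive process should be chosen from these results. The likeliest explanation is ordinary maternal ageing, and any genotype effect remains unknown. The first step is to verify the 38-week figure and search the records for cages with matched female starting ages, also checking male age and prior parity. If too few exist, contemporaneous trios of all three lines should be started at 8 to 9 weeks. Mechanistic work is warranted only if the deficit persists.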